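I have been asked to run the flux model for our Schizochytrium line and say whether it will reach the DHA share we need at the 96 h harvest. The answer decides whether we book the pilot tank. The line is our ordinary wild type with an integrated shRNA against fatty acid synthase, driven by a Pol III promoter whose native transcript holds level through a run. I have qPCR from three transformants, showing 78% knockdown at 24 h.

An early knockdown value in this host tends to overstate late repression, even when the promoter looks steady. Silencing fades as the culture ages, possibly because there is no RNA-dependent RNA polymerase (RdRP) to amplify it, and we have not added one. If I fix synthase capacity at 22% throughout, I will probably promise too much DHA.

Adding an RdRP recovers roughly 20% at 96 h, so I will borrow that as a provisional discount. Read as percentage points, it gives K(96) ≈ 0.78 − 0.20 = 0.58. Read as a relative gain, it gives 0.78/1.2 = 0.65. Assuming capacity follows transcript, I should let the synthase climb from 22% to about 35–42% of the parent's level by harvest.

That is an estimate inferred from a rescue, with no fitted decay curve behind it. I will therefore rerun the model over a subjective range of 5–35 points lost, which puts final capacity at 27–57%. If DHA meets specification throughout, I can recommend booking. If the verdict flips, I need 96 h qPCR first.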